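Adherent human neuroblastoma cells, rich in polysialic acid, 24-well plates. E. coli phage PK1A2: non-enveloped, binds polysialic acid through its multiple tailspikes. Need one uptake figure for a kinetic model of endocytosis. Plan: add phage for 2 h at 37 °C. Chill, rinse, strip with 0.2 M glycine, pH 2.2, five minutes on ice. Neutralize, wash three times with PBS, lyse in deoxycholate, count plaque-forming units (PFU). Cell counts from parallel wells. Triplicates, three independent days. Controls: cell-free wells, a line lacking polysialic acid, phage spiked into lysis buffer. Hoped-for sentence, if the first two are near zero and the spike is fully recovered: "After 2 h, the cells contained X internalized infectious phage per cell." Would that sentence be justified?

I need each plaque to represent a phage that was inside a cell. After two hours, a phage could be free, stuck to plastic, bound to the cell surface, internalized, or already degraded or recycled. Washing removes free phage, and the cell-free wells cover plastic. Chilling should stop further traffic.

Surface-bound phage then meets the acid. It could detach, be inactivated, or stay attached and infectious. Either of the first two is fine, but can I exclude the third? Multiple tailspikes gripping a dense polymer must all let go together, and a non-enveloped particle may survive five cold minutes at pH 2.2. If neutralization happens in the well, released phage could also rebind. Deoxycholate would then deliver these survivors into the lysate, where they would count as internalized.

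Would my controls notice? The line lacking polysialic acid should bind almost nothing, so it would read near zero whether or not the strip works. The same goes for cell-free wells. The spike only shows that phage tolerates the lysis buffer. All three could pass with most plaques coming from the surface. If surface phage outnumbered internal phage ten to one, even a 90% effective strip would double my figure.

Phage inactivated inside cells goes uncounted. The word "infectious" covers that, although it makes X a standing pool rather than cumulative uptake.

So the sentence is not yet justified, because the strip is untested. I will bind phage to the same polysialic-acid-rich cells on ice, where endocytosis is blocked, and titre wells with and without stripping, at a surface load comparable to that at 37 °C. If the stripped residue is small beside the 37 °C count, I can use the sentence and model X as the infectious intracellular pool. Otherwise, I need to improve surface removal before reporting X.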